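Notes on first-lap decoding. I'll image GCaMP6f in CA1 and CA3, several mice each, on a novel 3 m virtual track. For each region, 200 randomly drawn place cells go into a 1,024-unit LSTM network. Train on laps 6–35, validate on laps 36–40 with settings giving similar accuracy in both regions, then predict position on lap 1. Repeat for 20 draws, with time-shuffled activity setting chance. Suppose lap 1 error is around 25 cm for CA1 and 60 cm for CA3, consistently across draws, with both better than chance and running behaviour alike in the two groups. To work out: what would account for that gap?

The decoder learns only from laps 6–35, so lap 1 error measures how well the later map already applies on the first traversal. Could the LSTM or its tuning create the gap instead? It would have to read CA3 less well than CA1, yet the architecture and cell count are the same, and held-out accuracy on laps 36–40 is similar. An unlucky fit or cell selection would not recur across 20 draws. The network reads both established maps equally well, and what changes on lap 1 is the activity it receives. Running behaviour is also alike between the groups.

The gap therefore reflects CA1's first-lap activity being closer to its eventual map. CA1 already gives position to about 25 cm, consistent with many fields being present from the first pass. CA3 beats chance, so some of its map is there, but more of it appears or settles over subsequent laps. In these mice, the lasting representation of the new track emerges earlier in CA1.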